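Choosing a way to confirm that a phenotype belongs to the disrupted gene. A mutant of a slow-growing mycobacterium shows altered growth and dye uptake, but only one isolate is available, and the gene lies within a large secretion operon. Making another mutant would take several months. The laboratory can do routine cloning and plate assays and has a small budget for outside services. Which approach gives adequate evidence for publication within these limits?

Complement the mutant you have and sequence its genome alongside the parent. Rescue by the single gene, supported by a genome with no other plausible cause, is normally enough for publication without a second isolate.

Clone the intact gene into an integrating vector such as pMV306, using a marker the mutant doesn't already carry. Use the operon's own promoter if it is known, or a moderate constitutive one otherwise, since overexpressing secretion components can itself disturb the envelope. Compare the parent and mutant, each carrying empty vector, with two or three complemented transformants. Measure both growth and dye uptake in at least three independent experiments. Transformants typically take three to four weeks, or less for M. marinum.

Send the DNA off while you clone. Short-read sequencing at about 50-fold coverage usually costs around a hundred pounds or dollars per strain, and will confirm the disruption and reveal most secondary mutations. Look particularly at the PDIM genes if your species makes this lipid, because spontaneous loss is common and changes both growth and permeability.

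If yours is an ESX-5 core gene, normal PDIM may not clear the strain. These genes are usually essential unless the outer membrane leaks, so isolating a mutant selects for unrelated envelope defects. Compare triplicate ampicillin/clavulanate disc zones for the parent, mutant and complemented strains (200/25 µg for M. marinum, otherwise check the dose). Hypersensitivity that persists after complementation restores PE_PGRS secretion suggests a background defect. Then claim only phenotypes that complementation reverses, and only in that leaky background.

The main risk in an operon is polarity on downstream genes. Full rescue by the gene alone largely rules this out as the explanation. If rescue is partial or absent, check expression of the added copy and the next one or two genes by RT-qPCR, which can be outsourced. Where downstream expression is reduced, compare constructs carrying the downstream genes with and without your gene. Rescue only when your gene is included shows that it is required. Designing these constructs at the outset can save a round of slow growth.

If complementation proves unworkable, CRISPRi in the parent gives independent evidence within weeks to a couple of months. It also silences downstream genes, however, so you could then attribute the phenotype only to the locus.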